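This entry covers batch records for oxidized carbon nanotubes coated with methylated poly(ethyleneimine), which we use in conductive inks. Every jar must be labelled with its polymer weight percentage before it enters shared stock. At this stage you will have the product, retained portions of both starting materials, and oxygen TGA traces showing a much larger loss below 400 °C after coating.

The polyamine is touching combustible carbon under oxygen. Such tubes apparently burn with their coating, so even blank-corrected TGA can read two or three times too high.

1. Wash and dry the product, because free polymer and nitrogenous residues count as coating.
2. Obtain CHN nitrogen percentages for product, starting tubes and the exact polymer used, because counterions alter nitrogen content.
3. Label the jar with 100 × (N_product − N_tubes)/(N_polymer − N_tubes), which early burning cannot distort.
4. Cross-check against polymer added minus polymer washed out, because evidence for early burning is indirect.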